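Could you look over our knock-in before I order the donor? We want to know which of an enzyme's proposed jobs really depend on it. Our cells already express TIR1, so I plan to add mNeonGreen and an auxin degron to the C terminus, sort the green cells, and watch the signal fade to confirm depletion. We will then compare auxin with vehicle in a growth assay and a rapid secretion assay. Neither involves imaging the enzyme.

Leave out mNeonGreen. A fluorescent fusion can weaken the enzyme before you add auxin. If secretion needs high activity, your vehicle cells will already behave like a knockdown, and auxin may change nothing there even while it slows growth.

1. Order a donor that adds only a linker, a minimal degron and HA.
2. Enrich by sorting on transiently expressed fluorescent Cas9, or with a separately expressed drug marker. Then clone and genotype.
3. Confirm depletion with an anti-HA immunoblot time course.
4. Run the untagged parent and the tagged clone, each with and without auxin, in at least three biological replicates. Do this for both assays, because passing one does not validate the other.
5. Call the untreated parent P, the vehicle-treated clone V and the auxin-treated clone I. Report the depletion effect, 1 − I/V, beside the tagging cost, 1 − V/P.

You want a cost near zero and no auxin effect on the parent. Even small tags can do harm, so if V is low and I matches it, move the tag before calling the enzyme dispensable.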